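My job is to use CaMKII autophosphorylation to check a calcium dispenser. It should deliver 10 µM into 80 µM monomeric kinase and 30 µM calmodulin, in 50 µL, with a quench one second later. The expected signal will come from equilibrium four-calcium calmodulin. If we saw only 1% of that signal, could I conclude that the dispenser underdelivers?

I'd be inferring an input backward through a calibration that assumes settled binding. With a multisite reporter, little ligand and a hurried reading, much of the input can be held in weakly active, incomplete forms. A correct dose then reads as a small one.

Calmodulin probably behaves this way here, rarely having both lobes filled at once. At these concentrations the equilibrium calculation gives about 100 times the autophosphorylation of lobe-resolved kinetics, overwhelming the severalfold deficit from ignoring binding by partial forms. A perfect dispenser might therefore give 1%.

I couldn't condemn it on that evidence. I'll recalculate the expected signal kinetically, with nine calmodulin states both on and off the kinase and total calcium conserved. Since that model is itself unvalidated, I'll also run known 10 µM additions with the same mixing and quench, and judge the dispenser against those.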